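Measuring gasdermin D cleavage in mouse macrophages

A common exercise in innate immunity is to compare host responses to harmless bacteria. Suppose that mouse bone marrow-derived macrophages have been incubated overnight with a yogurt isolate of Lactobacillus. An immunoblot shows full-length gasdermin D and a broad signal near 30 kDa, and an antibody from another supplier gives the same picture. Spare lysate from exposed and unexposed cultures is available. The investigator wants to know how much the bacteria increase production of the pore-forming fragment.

The fragment must be identified before it is measured. Agreement between antibodies supports a signal's origin from gasdermin D, but different fragments can carry the same epitopes. In human THP-1 cells infected with mycobacteria, the 30–32 kDa region can contain two bands, of which only the upper matches the pore-forming fragment. Evidence for this doublet is limited to that cell line, so a mouse culture needs its own check.

1. Prepare a reference from the same mouse macrophages. The THP-1 recipe of 100 ng/mL LPS for four hours, then 20 µM nigericin for 30 minutes, is a reasonable starting point. Confirm that it produces cleavage.

2. Load reference, exposed and time-matched unexposed lysates on one 12% Bis-Tris gel at 20 µg per lane. Use a run long enough, and an exposure short enough, to distinguish bands 1–2 kDa apart.

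3. Find the band that migrates with the reference, without presuming that it is the uppermost. If alignment is doubtful, run a mixture of sample and reference, in which matching fragments will form one band.

4. Measure that band alone and subtract background. Fold change is (band/actin in exposed cells) divided by (band/actin in unexposed cells). When the unexposed signal is at background, report band/actin instead.

5. Record any neighboring band separately as unassigned, since its activity is unknown. Including it would inflate the signal by a factor of 1 + neighboring/matching intensity, which is twofold for equal bands.

If a well-resolved blot shows just one band level with the reference, ordinary densitometry is sufficient. Without a reference, the signal can only be described as an approximately 30 kDa gasdermin D fragment.

The result measures cleavage and does not prove pore formation. A claim of pyroptosis also requires showing that gasdermin D knockout or verified inhibition reduces LDH release or dye entry, with bacterial uptake unchanged.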